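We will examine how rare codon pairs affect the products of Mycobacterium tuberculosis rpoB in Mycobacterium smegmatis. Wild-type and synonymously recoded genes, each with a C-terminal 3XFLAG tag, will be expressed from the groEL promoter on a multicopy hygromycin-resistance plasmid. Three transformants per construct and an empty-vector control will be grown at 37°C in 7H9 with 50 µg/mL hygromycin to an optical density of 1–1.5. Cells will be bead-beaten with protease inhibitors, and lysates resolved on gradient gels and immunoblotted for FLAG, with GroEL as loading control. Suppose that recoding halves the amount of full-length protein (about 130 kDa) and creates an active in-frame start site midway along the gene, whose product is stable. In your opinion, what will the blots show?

A C-terminal tag marks any product that reaches the end of the reading frame. Initiation midway through rpoB, in frame, therefore yields a tagged protein of roughly half the full mass, which will accumulate because it is stable.

High gene dosage or hygromycin could conceivably generate abnormal products. However, the resistance enzyme inactivates the drug, and residual mistranslation would be unlikely to produce one strong, discrete fragment. Overexpression may cause some proteolysis, but both constructs encode the same protein from the same vector, so that background should be shared. A practical concern is that GroEL runs at roughly 60 kDa, near the expected fragment. Probing FLAG first or using separate detection channels avoids confusing them.

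The wild-type transformants should show a dominant FLAG band at about 130 kDa. The recoded transformants should show that band at about half the intensity relative to GroEL, plus a distinct band at roughly 65–70 kDa that is absent or much weaker in wild type. Its intensity depends on the strength of the new start site and need not equal the lost full-length signal. The empty vector should show neither band, since native RpoB is untagged, and GroEL should be similar throughout.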